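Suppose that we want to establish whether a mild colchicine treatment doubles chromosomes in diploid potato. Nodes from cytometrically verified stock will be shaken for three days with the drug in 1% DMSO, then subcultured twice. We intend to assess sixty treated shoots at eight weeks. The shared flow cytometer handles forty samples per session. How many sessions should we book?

Existing polyploidy is the obvious concern, but the stock has been verified. Less obviously, the sample count covers only material receiving both an agent and its vehicle. Whatever the vehicle does will then be attributed to the agent. Lipid-protein disks that deliver growth signals to blood progenitors illustrate this, since they can increase cell numbers even when empty, by an unknown route.

Our vehicle is the shaken DMSO bath, and two sessions spent on treated shoots could make an ineffective dose look useful.

Shaken baths with other solvents can yield tetraploids and mixoploids without an antimitotic in one shrub species. Whether potato responds similarly needs checking before any low yield is credited to colchicine. Raise sixty solvent-only shoots concurrently, with identical shaking and subculturing, and take one shoot per node. Book three sessions for the 120 samples, mix both groups within each session, and count only the excess over the control as the drug's effect.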